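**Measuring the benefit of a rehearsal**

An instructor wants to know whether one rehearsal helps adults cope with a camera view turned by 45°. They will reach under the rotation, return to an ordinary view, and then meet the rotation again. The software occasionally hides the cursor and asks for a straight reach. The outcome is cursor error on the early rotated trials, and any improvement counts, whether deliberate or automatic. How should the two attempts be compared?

The outcome here is total accuracy with the rotated cursor in view. It makes no claim about which learning process supplies the improvement, so the ordinary comparison of learning curves answers the question.

Trouble arises in similar schedules when a quicker rise on the hidden-cursor reaches is taken to mean that implicit adaptation has become faster. That reading requires separating new recalibration from deliberate aiming and from adaptation left over after washout. The instructor needs no such separation. A trainee who remembers where to aim has benefited from the rehearsal, as has one who carries over an automatic adjustment. Adults do improve sooner on rotation trials when a rotation returns, and this overall savings is real.

For each person, average the angular cursor error over the same early window of rotated trials in each attempt. Subtract the second mean from the first, so that a positive value means improvement. Report the mean paired difference with its confidence interval as the benefit of rehearsal.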